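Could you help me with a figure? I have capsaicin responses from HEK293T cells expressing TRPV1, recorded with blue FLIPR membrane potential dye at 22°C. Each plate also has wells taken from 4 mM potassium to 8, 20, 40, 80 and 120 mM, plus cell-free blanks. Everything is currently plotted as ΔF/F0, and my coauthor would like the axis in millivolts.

Your potassium wells allow a Nernst calibration, provided K⁺ sets the voltage in them. Don't take that for granted in HEK293T. When it holds, agreement with voltage clamp can be around 10%, though this has had little testing.

1. Subtract the blanks and recalculate F/F0, which is 1 + ΔF/F0.
2. Drop the 8 mM wells, since only steps above 10 mM belong in the fit.
3. For each preparation, regress ln(F/F0) on ln(K/4), leaving the intercept free. The slope is minus the dye's apparent charge, z.
4. Decide whether to proceed. You are hoping for z near −0.7. If |z| is far under 0.6, your cells may respond weakly to potassium, and your capsaicin values could be double the truth or worse. Have someone check by patch clamp before you relabel anything. If |z| reaches 1, suspect values that are too low.
5. If it passes, plot ΔV = (25.4 mV/|z|) × ln(F/F0).

Avoid substituting Goldman-Hodgkin-Katz voltages based on literature permeabilities. They can squeeze the voltage range, inflating |z| and making capsaicin look weaker.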